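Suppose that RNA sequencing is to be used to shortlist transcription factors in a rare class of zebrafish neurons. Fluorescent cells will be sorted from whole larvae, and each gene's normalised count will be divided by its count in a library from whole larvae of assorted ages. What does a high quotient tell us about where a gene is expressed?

Let pancreas supply fraction s of sorted RNA and fraction r of reference RNA. A pancreas-specific transcript's abundance cancels, leaving enrichment s/r. Co-sorted cells could raise s, or young reference animals could lower r and inflate ordinary carry-over. The quotient cannot distinguish these.

On accessory-cell arrays, pancreatic enzymes can lead while real markers rank around 100 or lower, so watch for this in sequencing too. Check elastase 2 by qPCR against same-age larvae and use those as the reference. Search roughly 150 genes deep or more, shortlisting factors only after seeing them in those neurons in intact fish.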